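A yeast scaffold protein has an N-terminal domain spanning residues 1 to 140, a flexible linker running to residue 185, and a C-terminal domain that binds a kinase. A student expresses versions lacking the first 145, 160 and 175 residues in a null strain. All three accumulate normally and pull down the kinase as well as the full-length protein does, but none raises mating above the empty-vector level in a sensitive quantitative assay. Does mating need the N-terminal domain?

Start from how a truncated protein comes to be inactive. It may be scarce, it may carry a harmful remnant of a severed fold, its retained domains may have failed to fold, or it may have lost something the function needs. The last explanation gains support as the others are excluded.

Normal accumulation excludes scarcity. A remnant arises when a cut lands inside a folded region. For a domain ending at residue b and a deletion of the first n residues, the leftover length is b − n when n is less than b, and zero otherwise. Nested deletions with leftovers can all fail even though complete removal would work, so such a series has to be extended past b.

Here b is 140, and n is 145, 160 or 175. The leftover is zero each time, so the remainder has already been tested alone at three endpoints. Its kinase binding also argues that it folds.

The ordinary reading therefore stands. The student should report that the data support a requirement for the N-terminal domain in mating under these conditions, and can proceed to alanine substitutions at its conserved positions.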